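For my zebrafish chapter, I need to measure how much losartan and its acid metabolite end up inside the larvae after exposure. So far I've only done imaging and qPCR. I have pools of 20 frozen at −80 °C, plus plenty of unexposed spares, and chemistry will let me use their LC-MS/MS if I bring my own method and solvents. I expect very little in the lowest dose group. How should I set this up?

Homogenize each pool in cold acetonitrile with a labeled internal standard, concentrate the extract and measure both compounds in one run. Buy losartan, its acid metabolite (EXP3174), losartan-d4 and ideally labeled metabolite, plus LC-MS grade water, acetonitrile, ammonium fluoride and formic acid. Practice on spares first.

To each pool, add 100 µL water, 0.25 ng internal standard and 400 µL acetonitrile. Bead beat for two 30 second bursts, chill for 20 minutes and spin at 15,000 g for 10 minutes. Dry the supernatant under nitrogen or in a SpeedVac, redissolve in 50 µL of 25% acetonitrile, spin again and transfer to vial inserts.

Inject 5 to 10 µL onto a 50 × 2.1 mm C18 at 40 °C and 0.4 mL/min. With 1 mM ammonium fluoride in the water, run 10 to 95% acetonitrile over five minutes, hold for two to clear yolk lipids, then reequilibrate. In positive electrospray, start with m/z 423 to 207 for losartan and 437 to 235 for the metabolite. Ask chemistry to optimize these, the internal standard transitions and a confirming ion for each.

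Fluoride can give sartans about ten times the signal of the usual 0.1% formic acid. That may not hold for every compound or instrument, so inject both analytes at 1 ng/mL with each additive, allowing for retention shifts, and keep whichever gives better signal to noise. Clear fluoride with chemistry first. It's toxic and forms HF with acid, so flush between additives and keep its waste separate.

Calibrate by spiking unexposed pools before extraction, covering about 0.05 to 100 ng/mL in the final extract. Include blanks and triplicate low, middle and high QCs, aiming for 15% accuracy and precision, or 20% at the lowest standard. Compare spikes before and after extraction for recovery, and the latter against solvent standards for suppression.

Then try one lowest dose pool. If it's too weak, combine pools, at the cost of replicates, or add HLB cleanup if suppression is the problem. Inject low doses first and report pmol per larva. The metabolite may remain below quantitation even with a good method.

Leftover exposure water can easily outweigh true uptake, so check how the larvae were rinsed. If they weren't, don't wash them after thawing, because they leak. Report those as total associated drug, or repeat with three quick cold rinses and a briefly dipped control, saving the medium to confirm the dose.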